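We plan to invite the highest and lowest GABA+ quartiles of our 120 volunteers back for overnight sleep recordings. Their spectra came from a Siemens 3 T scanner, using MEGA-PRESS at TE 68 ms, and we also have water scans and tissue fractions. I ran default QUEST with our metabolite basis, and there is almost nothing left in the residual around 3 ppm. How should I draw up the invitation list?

That empty residual is suspicious with a metabolite-only basis. GABA may have broadened over macromolecules and an unrelated 3.2 ppm feature, prominent on Siemens scanners, putting people in the wrong quartiles. Before inviting anyone, plot the mean GABA component over the mean spectrum. If it covers 3.2 ppm, refit with constrained width and a flat baseline, tolerating leftover peaks. Compare how each fit's water-referenced estimates, without tissue correction, rank-correlate with grey matter fraction. Draw your quartiles from a fit that avoids 3.2 ppm and is not clearly weaker on that check.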